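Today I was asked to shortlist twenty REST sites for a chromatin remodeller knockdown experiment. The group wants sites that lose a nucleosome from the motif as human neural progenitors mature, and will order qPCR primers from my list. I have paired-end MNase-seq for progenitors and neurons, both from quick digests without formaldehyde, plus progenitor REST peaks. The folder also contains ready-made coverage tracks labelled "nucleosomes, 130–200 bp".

I could subtract the tracks and rank the differences, but what would I be ranking? With quick native digests, REST-bound DNA can survive as pieces around 122–137 bp, with some reaching core nucleosome size. Those tracks may include the REST complex itself. My best "evictions" could simply be places REST vacates, and the knockdown would chase the wrong event.

So I need to return to the alignments and split them. I'll take 162–188 bp for neighbouring nucleosomes, since many will have kept some linker, and 122–137 bp for the central particle. Dropping 138–161 bp costs me the 147 bp reads, but that is where the two could mix.

I shouldn't trust those numbers blindly, as they come from one system and other groups see different things. I'll draw length against midpoint position around progenitor motifs, where binding should be strongest, and lift the lower nucleosome limit until it clears the central cluster without erasing the flanks. A whole-genome histogram would drown these sites.

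Provided the digests are comparable, both stages get the same windows, 10 bp midpoint bins, three-bin smoothing, and division by the regional mean. That gives me positioning, so I mustn't report absolute occupancy changes. I expect bound motifs to have short fragments in the middle and long-fragment arrays around a gap. Even then, my filter might conceal fragile nucleosomes, as can happen at CTCF sites.

Next I'll cluster on progenitor central signal and view both sizes in those clusters at both stages. Some may lose nearly all central signal yet keep their arrays, which won't tell me whether REST remains.

My shortlist will be provisional and labelled "central particle lost". Before anyone orders primers, I'll request REST ChIP in both populations and H3 ChIP on light and heavier digests. Digestion-sensitive central H3 would suggest a fragile nucleosome. I'll only call a site an eviction candidate if it has central H3 in progenitors that declines in neurons.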